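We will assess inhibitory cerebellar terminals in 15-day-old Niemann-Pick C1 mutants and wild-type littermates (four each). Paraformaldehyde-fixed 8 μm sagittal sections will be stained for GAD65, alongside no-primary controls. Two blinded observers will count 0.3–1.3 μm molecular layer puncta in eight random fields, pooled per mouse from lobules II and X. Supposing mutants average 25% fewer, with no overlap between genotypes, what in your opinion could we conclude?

The natural reading is that mutants have fewer GAD65-positive terminals in the sampled molecular layer. Counting is blinded, and complete separation of four mice against four gives a two-sided rank-test p of about 0.03.

Lobules II and X could differ in baseline density or vulnerability, but pooling would create a false deficit only if the genotypes were sampled in systematically different proportions. Random fields from the same two lobules make that unlikely. If one lobule were spared, pooling would dilute the other's deficit, and you would have detected it anyway.

The reading stands: at day 15, mutants have about 25% fewer GAD65-positive puncta averaged across these lobules, consistent with reduced inhibitory innervation.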